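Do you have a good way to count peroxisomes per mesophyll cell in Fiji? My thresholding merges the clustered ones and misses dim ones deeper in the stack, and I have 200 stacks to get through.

I'd switch from thresholding to spot detection, using TrackMate's LoG detector. It finds local peaks in 3D, so it separates most touching peroxisomes and copes better with dim ones. Check the voxel calibration, make sure slices are read as z and not time, and start with a 1 µm diameter and subpixel localisation. Reduce the diameter if clusters still merge, and raise it if single organelles count twice.

For the depth problem, first run Bleach Correction with an exponential fit along z, or simply restrict counting to the first mesophyll layer. Set the quality threshold using your deepest cells, and check that chloroplasts aren't being picked up.

To get counts per cell, draw outlines in the ROI Manager, note each cell's z range, and assign spots by their coordinates. Cellpose can speed this up if you have a wall or membrane channel. Exclude incomplete cells.

Tune on five to ten stacks spanning your conditions and compare with blind hand counts, aiming for agreement within about 10%. Then fix the settings and run all 200 with a Jython script or TrackMate Batcher, exporting the spot tables.

If clusters still defeat it, or you need volumes, use the peaks as seeds for 3D watershed in the 3D ImageJ Suite. For clumps the microscope never resolved, report total peroxisome volume per cell.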